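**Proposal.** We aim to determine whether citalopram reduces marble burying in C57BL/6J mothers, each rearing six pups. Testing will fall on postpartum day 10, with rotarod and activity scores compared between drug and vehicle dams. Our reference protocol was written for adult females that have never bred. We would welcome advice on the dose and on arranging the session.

**Review.** Sedation is the obvious objection, but your motor comparisons already address it. I am more concerned that the reference animals differ from the subjects, because precedent tends to predict more of whatever produced it. Experience with HIV antibodies can overstate how readily macaques reject other antibodies delivered by gene therapy, probably because the HIV ones are so heavily mutated.

Your precedent promises about ten marbles out of 20. Mothers with their pups bury about one, in home or novel cages, so an effective drug would appear useless.

Please keep the litter warm in another room, acclimate the dam alone for 30 minutes, and then test for 20. Start with 5 mg/kg/day intraperitoneally for five days, ending 30 minutes before testing. The evidence is thin, but this can return separated dams to near the floor without affecting nulliparous females, so do your dose-finding in mothers.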